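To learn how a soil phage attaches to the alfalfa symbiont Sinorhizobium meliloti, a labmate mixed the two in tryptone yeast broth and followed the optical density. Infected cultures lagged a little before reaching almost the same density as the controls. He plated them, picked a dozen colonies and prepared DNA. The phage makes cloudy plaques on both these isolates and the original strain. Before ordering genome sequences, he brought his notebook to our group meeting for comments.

The sequencing should wait, because nothing shows that these colonies are resistant. Cells that display little receptor can survive without a mutation and vastly outnumber real mutants. Picking more colonies would barely help, but changing the medium might. On Pseudomonas aeruginosa PAO1, for instance, LUZ24-like phages yield receptor mutants in acetate minimal medium. They fail to do so in LB, where exponential cells have around a tenth as much of the surface polysaccharide Psl. That explanation is correlational and other laboratories have mixed results, so he must test the idea on his own strain.

1. Compare the broth with defined media that support this organism, including calcium and iron. Start at 10⁵ CFU/mL, with and without phage at a multiplicity of 1, and record density at 30°C for 24 hours, or until the controls level off.
2. Divide each infected curve's area by its control's. Choose a medium with a low ratio and visible clearing. This choice matters most, and it applies to every later step, including precultures and plates.
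3. Grow cells to OD600 0.5, dilute, and fill 90 wells with 10⁴–10⁵ cells and 10⁸ PFU each, in 200 µL. Seal and shake for 36–48 hours, or longer if growth is slow.
4. Count the clear wells, K. For N cells per well, mutant frequency is −ln(K/90)/N. Adjust N until K is 20–80. If all wells grow, retest the survivors. Resistant ones suggest too many cells, while sensitive ones suggest unsuitable conditions.
5. Streak survivors from independent cultures three times, confirm resistance, and sequence them with the parent.
6. Measure free phage after ten minutes at a multiplicity of 0.01, using cells at the growth phase used for selection. Receptor mutants should leave nearly all of it unbound, and the parent much less. Restoring the intact gene should restore both binding and plaques.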